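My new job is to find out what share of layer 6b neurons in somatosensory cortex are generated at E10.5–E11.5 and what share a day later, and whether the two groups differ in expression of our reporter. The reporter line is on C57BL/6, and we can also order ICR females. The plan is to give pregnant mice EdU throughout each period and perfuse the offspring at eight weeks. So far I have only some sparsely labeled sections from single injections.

Most people would start by injecting every three or four hours on both days, so that no S phase is missed. But I need eight-week-old mice, and at E11.5–E12.5 that schedule can lose almost every pup to stillbirth or abandonment, even though it is workable a day earlier. I must settle survival first and measure coverage afterward.

1. I will mate reporter males to ICR females, which are robust mothers, and call noon on the plug day E0.5.
2. Each 24-hour window gets its own dams.
3. For the later window, I will give four intraperitoneal injections of 15 mg/kg, six hours apart: noon on E11.5, 18:00, midnight, and 06:00. That totals 60 mg/kg.
4. For the earlier window, I can give six such injections four hours apart, totaling 90 mg/kg, and breed enough to lose about 40% of the pups.
5. I will follow pilot litters through delivery and nursing, recording stillbirths and abandonment. The four-dose schedule yields viable pups, but its survival rate is not established. Heavy losses will mean fewer, more widely spaced injections. I cannot count on smaller doses at the same frequency, since handling stress might be responsible.
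6. At birth, I will compare labeled subplate neuron density with a single-injection control, expecting roughly fivefold more from four doses and sixfold from six.
7. At eight weeks, I will count within the 50 µm band above the white matter. Coverage is the number of cells positive for both EdU and NeuN divided by all NeuN-positive cells. I will sample several rostrocaudal levels, because one region can mislead, and then score the reporter.

If the two fractions add to nearly 100%, that is encouraging, but it does not prove saturation. Progenitors pass label to their daughters, so the windows can overlap. Any change of maternal strain, stage, or analog will need another pilot.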